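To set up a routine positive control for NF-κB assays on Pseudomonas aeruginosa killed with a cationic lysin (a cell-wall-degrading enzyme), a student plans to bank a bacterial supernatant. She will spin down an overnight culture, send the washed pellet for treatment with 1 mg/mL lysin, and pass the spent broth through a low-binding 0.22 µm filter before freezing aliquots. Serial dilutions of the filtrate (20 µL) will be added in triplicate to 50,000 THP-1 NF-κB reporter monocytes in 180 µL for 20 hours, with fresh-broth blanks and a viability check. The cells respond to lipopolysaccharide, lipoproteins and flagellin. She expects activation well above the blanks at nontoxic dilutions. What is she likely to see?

For the filtrate to work, enough stimulatory material has to leave the bacteria and pass through the filter. An overnight Pseudomonas culture sheds lipopolysaccharide, membrane vesicles carrying lipoproteins and, if flagellated, flagellin. Free molecules and most vesicles are smaller than 0.22 µm, and a low-binding membrane limits losses. As a rough estimate, a billion bacteria per milliliter contain around 10 µg/mL of lipopolysaccharide. If only a few percent is shed, her tenfold dilution into the well still leaves tens of nanograms per milliliter at the top dose. Pseudomonas lipopolysaccharide can be less potent than that of E. coli, but her cells can respond to the other two ligands as well.

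Could something hide that activity? A cationic lysin at 1 mg/mL might bind and neutralize lipopolysaccharide, but it goes only onto the separated pellet and never touches the broth she is banking. Secreted proteases can degrade free flagellin, but they would not destroy lipid A or the lipidated ends of lipoproteins that the cells recognize. Those structures also tolerate freezing well.

Pyocyanin, exotoxin A and quorum-sensing molecules could injure the cells or dampen the reporter over 20 hours, so the strongest doses may give less signal than weaker ones. However, the small molecules generally need micromolar concentrations and should fade within the first few dilutions, while the receptors respond to very small amounts of ligand. Her dilution series would reveal such a dip, and the viability check would identify doses that kill.

She could also get a signal that owes nothing to Pseudomonas, because broth ingredients can stimulate monocytes, but the fresh-broth blanks measure that directly. Filtration removes the bacteria that might otherwise grow in the wells. It also doesn't matter which bacterial ligand dominates, since this control only has to show that the reporter cells respond.

She is therefore likely to see NF-κB activation well above the blanks over a range of nontoxic dilutions, declining as the filtrate is diluted further and possibly dipping at the most concentrated end. She should go ahead and bank it as planned.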